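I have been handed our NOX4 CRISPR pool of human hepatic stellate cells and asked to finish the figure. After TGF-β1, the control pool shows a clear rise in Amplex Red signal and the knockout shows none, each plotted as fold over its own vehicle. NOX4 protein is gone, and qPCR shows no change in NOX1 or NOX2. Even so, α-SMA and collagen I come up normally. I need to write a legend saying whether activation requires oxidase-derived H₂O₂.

Data like these can arise when a knockout already makes extra H₂O₂ at rest. Dividing by its own vehicle turns high, flat output into 1.0, just as it would low, flat output. NOX1 can supply that peroxide with unchanged expression while its partner p22phox rises, so our qPCR settles little.

My first job is therefore to calculate H₂O₂ / (mg protein × hours) for both genotypes, with and without TGF-β1, and compare all four rates. Next I will measure p22phox, NOXO1, NOXA1 and RAC1, confirming changes by immunoblot. If output is high, I will silence NOX1 transiently in the knockout and require both H₂O₂ and marker induction to fall. Single and combined knockdowns in unedited cells and a second line will show whether this is more than an adaptation to editing.

Reports differ between labs, and a causal role for p22phox is unproven, so I must check our own cells. For now, the legend will say only that losing NOX4 was insufficient to block activation.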